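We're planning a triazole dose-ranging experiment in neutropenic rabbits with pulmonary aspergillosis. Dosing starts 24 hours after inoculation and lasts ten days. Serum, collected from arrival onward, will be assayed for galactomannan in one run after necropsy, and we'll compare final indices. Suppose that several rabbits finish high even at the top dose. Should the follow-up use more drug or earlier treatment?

**Best answer:** Notice that you'd be judging by where a signal ends, having enrolled subjects without knowing where it began. Anything that was high beforehand, and stays so, gets counted against the treatment.

Uninfected rabbits can hold a galactomannan index above 3, for reasons unknown. They would make your triazole look weak and send you chasing an unnecessarily high dose. So first examine those animals' pre-inoculation values and lung findings. Exclude galactomannan data from all baseline-positive rabbits, blind to treatment. Subtraction is unreliable, since high background can hide change.

Better still, avoid that loss now. Assay during acclimatisation, using a prespecified cutoff that starts from 0.5. Confirm positives on fresh serum and replace persistent ones. Test again within a day before inoculation, and have the results before randomising. Change the regimen only if animals that started low still fail.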